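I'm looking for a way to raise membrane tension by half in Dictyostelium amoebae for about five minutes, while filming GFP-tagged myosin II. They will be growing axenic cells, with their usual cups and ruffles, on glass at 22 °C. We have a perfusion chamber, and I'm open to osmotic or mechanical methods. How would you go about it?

Either method imposes a deformation, whereas your target is a stress. When a boundary has surplus folded into it, the first stretch of deformation may only use up the surplus, and stress climbs later.

Cups and ruffles may provide such a surplus in your amoebae. If you chose a treatment because it visibly rounded them, you could overestimate the tension and misread whatever myosin did.

In neutrophil-like cells, half-strength medium can nearly double the volume yet leave tether force apparently unchanged, probably through unfolding. Swelling therefore can't certify a tension increase. Not every lab finds this, and your organism, which also bails out water through contractile vacuoles, needs its own calibration.

I would perfuse half-strength medium and then a series of stronger dilutions, using fresh cells for each. Pull tethers from each cell before and after, include an exchange with undiluted medium, and follow volume and integrity separately. Apparent tension goes as force squared at constant bending rigidity, so your 1.5-fold target means a force ratio of about 1.22. Film at the gentlest dilution that holds that ratio for five minutes. If none does, try compression and verify its effect on tension too.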